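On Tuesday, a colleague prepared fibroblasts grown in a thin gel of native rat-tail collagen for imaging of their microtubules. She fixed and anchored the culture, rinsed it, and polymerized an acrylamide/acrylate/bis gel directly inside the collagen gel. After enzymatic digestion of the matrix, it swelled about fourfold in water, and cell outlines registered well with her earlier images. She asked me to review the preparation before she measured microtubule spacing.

Her preparation is sound, and she can proceed. Casting one gel within another can create unwanted bonds when the earlier gel was made with bis-acrylamide, whose leftover vinyl groups join the next polymerization. Those groups are what a monomer-free persulfate and TEMED soak would consume. Her earlier gel was native collagen, which has no such groups, and her only bis gel was the last one cast. The soak would therefore serve no purpose. She should measure the spacings and divide them by the expansion factor from her registration.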